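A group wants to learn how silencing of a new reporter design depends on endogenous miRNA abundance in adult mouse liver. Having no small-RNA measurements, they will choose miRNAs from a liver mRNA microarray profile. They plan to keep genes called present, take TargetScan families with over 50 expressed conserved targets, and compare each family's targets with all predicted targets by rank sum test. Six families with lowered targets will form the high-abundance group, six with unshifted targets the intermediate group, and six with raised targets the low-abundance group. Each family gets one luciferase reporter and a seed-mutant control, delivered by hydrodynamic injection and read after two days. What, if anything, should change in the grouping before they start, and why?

The grouping treats target expression as a scale running in both directions, so it helps to follow what happens as a miRNA becomes more or less plentiful. At high abundance, it can destabilise enough targets to pull their distribution down. As abundance falls, that shift shrinks into the noise. Lower it another hundredfold, or remove it altogether, and little more happens, because there is almost no repression left to lose.

Unshifted targets are therefore what you would expect from an absent miRNA, a scarce one, or a moderately expressed one whose effect is too small to see. They cannot define an intermediate group.

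Could raised targets still mark the very lowest? Targets do rise when an active miRNA is removed, but this profile compares different genes within one tissue. The reference pool includes repressed genes, so unrepressed targets might sit slightly above it, but that would apply to all ineffective families alike. A distinct upward shift could easily reflect gene function, UTR composition or transcription in liver. Those miRNAs may well be scarce, without being any scarcer than the unshifted ones.

The other choices worry me less. Keeping only present genes may lose some strongly repressed targets, which mainly costs sensitivity. The fifty-target cutoff is reasonable, since a much lower one would admit noisy families and a much higher one would leave few candidates. Two days should allow silencing by miRNAs already present, and the seed-mutant controls should account for general effects of injection. None of these creates the false ordering, which could make similar silencing in the bottom two groups look like a threshold in the reporter.

I would use two groups, the six families with lowered targets as likely active and the other twelve as having no evidence of activity, and drop the intermediate and low labels. Before describing the outcome as dependence on abundance, they should measure the chosen families by calibrated RT-qPCR on liver saved from the experiment. I am confident the three-level ranking is unsupported, and only moderately confident that most of the six will prove abundant.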